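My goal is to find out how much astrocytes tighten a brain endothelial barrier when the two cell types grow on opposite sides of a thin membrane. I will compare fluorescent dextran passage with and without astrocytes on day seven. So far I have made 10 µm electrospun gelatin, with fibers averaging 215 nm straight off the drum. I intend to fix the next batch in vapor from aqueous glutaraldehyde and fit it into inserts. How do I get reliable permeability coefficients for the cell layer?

Your coefficients depend on the membrane remaining porous. The humid vapor can fuse bare gelatin into a film, which could restrict dextran enough to mask the astrocytes' effect. Milder fixation sacrifices the week of stability you need. Build the next batch on a thick, temporary layer of polyvinylpyrrolidone (PVP) fibers, which seems to absorb moisture and spare the gelatin.

1. Electrospin 10% w/v PVP (1.3 MDa) in ethanol to about 175 µm, starting at 5 mL/h, 10 kV, 20% relative humidity and 30 °C.
2. Deposit 10 µm of gelatin onto it, using a calibrated dispensed volume, and keep both layers desiccated.
3. Crosslink them together for 90 minutes at room temperature over 25% glutaraldehyde, in a closed chamber inside a fume hood.
4. Examine both faces by electron microscopy. The PVP should have become a film without flooding the gelatin. Measure about 100 gelatin fibers before and after exposure to check for thickening.
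5. Clamp the brittle stack flat and dry, with gelatin facing the first seeding. Water and ethanol both remove the support.
6. Dissolve the PVP by immersion. Follow with four hours in 2 M glycine, two buffered saline washes and equilibration in medium.
7. Seed the cells, keeping cell-free blanks in medium for the same week.
8. Calculate P = (dQ/dt)/(A × C₀), where dQ/dt is the dextran transfer rate, A is membrane area and C₀ is the starting donor concentration. Then use 1/P(cells) = 1/P(total) − 1/P(blank).

How much the backing helps has not been established. Run unbacked gelatin too, with the same chamber volume and mat area, and compare images and blank permeabilities before committing cells.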